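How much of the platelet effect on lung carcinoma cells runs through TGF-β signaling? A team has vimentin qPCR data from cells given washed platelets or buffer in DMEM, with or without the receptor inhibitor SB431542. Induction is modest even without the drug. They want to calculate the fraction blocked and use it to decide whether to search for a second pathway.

The usual calculation uses these wells directly, but its denominator may be needlessly small. Let A be platelet-induced expression above buffer, on a linear scale, and B the same difference with inhibitor. The blocked fraction is 1 − B/A. An error e in B shifts that fraction by e/A, so a small A can make noise resemble a second pathway.

A depends on what platelets deliver. In DMEM's 1.8 mM calcium, some probably activate before reaching cells. One EGTA binds one calcium ion, which suggests adding about 2 mM just before platelets. More than 3 mM can drive A toward zero.

This window has little evidence behind it, so locate it yourself. Try 0, 1, 1.5, 2, 2.5 and 3.5 mM, and maximize A without altering baseline, attachment or the response to 20 ng/mL TGF-β.

Then pretreat fresh wells with 5 µM SB431542 or vehicle for 30 minutes, add the chosen EGTA dose throughout, and follow immediately with platelets or buffer. Harvest at 18–20 hours and recompute 1 − B/A.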